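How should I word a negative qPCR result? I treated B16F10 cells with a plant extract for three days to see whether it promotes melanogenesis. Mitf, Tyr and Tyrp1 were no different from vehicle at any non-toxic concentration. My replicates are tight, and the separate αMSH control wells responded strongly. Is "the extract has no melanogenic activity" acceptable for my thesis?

For now, write "no induction alone, potentiation untested". Your culture lacks the αMSH that keratinocytes normally provide, so an extract that boosts that signal had nothing to work on. Your control cannot reveal this, because it is the signal.

Repeat with the extract plus the highest αMSH concentration that does nothing by itself (try about 0.2 nM, and titrate). At 72 hours, compare against that concentration alone. A rise seen only in the combination indicates a potentiator. Keratinocyte co-culture is another option. How often negatives turn positive is unknown, so check yours.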